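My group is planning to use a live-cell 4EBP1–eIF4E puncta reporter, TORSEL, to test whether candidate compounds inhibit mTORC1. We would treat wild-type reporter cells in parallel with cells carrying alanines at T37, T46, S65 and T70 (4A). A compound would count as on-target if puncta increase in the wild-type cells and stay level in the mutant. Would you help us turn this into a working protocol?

The requirement that 4A stay level is what catches my eye, because Torin1, a true mTOR inhibitor, fails it. The cytosolic 4A reporter clusters further under that drug in both 293T and U2OS cells. Your rule could therefore eliminate the very compounds you want.

First, rebuild the always-on control. Keep the four alanines and convert every remaining serine and threonine of 4EBP1 to alanine too. The result is constitutively punctate and insensitive to Torin1. You need both sets of changes, as the additional ones alone leave the reporter behaving like wild type. For the opposite extreme, use Y54A/L59A, which disrupts eIF4E binding and gives no puncta.

Second, qualify the controls in your cell line, because experience with 4A is mixed from one lab to another. Image wild type, 4A and the all-site mutant after 12 hours in vehicle or 50 nM Torin1. At equal reporter fluorescence, measure puncta per cell and the percentage of cells above ten puncta. Retire 4A as a control unless wild type responds and 4A sits at that induced level under both treatments. Its behavior is unsettled for rapamycin, starvation, other lines and other reporter designs, so begin with the all-site mutant in those cases too.

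Third, call hits from the increase in wild-type cells. A compound that also raises 4A stays on the list.

Fourth, establish pathway inhibition by immunoblotting for endogenous phospho-S6K and phospho-4EBP1. Simply moving your old rule over to the new mutant will not do this job. A saturated control has no room to rise, so a level reading there does not tell you that the compound acts through phosphorylation of the reporter.

Write the protocol so that a confirmed hit means more wild-type puncta together with reduced phosphorylation of the endogenous substrates.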